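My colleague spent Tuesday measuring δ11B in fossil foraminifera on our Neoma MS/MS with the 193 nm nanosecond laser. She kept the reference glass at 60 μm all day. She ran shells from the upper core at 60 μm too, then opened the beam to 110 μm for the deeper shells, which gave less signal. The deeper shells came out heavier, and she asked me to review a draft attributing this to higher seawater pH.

Widening only the sample beam is the usual way to gain signal, but on this system it pushes carbonate δ11B upwards and could explain her trend. She cannot argue that plasma loading would only have lowered the values, because that expectation comes from models and older instruments. She should rerun both groups and the glass with a single diameter and otherwise identical laser settings, without compensating for ablation rate. The effect is not yet widely tested, so she should also measure a uniform carbonate at both sizes against 60 μm glass.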